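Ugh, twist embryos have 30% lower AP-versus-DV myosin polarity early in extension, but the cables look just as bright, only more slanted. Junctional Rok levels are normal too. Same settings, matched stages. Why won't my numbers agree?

Your numbers may well agree, because an AP-versus-DV ratio depends on cable orientation as well as myosin enrichment. Slanted cables drop out of the vertical bin, lowering the score with no loss of brightness. For a cosine-type score, a tilt of about 23 degrees alone costs 30%.

Fit each cell's background-subtracted junctional myosin against angle with I(θ) = m + a·cos2θ + b·sin2θ. Calculate the amplitude, √(a² + b²), before averaging, or differently oriented cells will cancel. Compare amplitude and its rate of rise from extension onset, and analyse the polarity axis separately. That should distinguish three possibilities:

1. The cables are really misaligned, which is likeliest. Twist embryos lack normal mesoderm invagination, whose pull turns myosin-rich junctions towards the DV axis and can raise your score without recruitment. Expect shifted or scattered axes with normal amplitude. Evidence is mixed on whether the pull also recruits myosin, so check for an amplitude difference and report its confidence interval.

2. Your reference axis is off. Without a ventral furrow, embryo roll is harder to judge. Expect cables and other landmarks to tilt together. Redefine the axis using the embryo outline and cephalic furrow, and compare equivalent lateral regions.

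3. The other junctions have gained myosin. This lowers the ratio without dimming cables, so compare absolute intensities for both classes.

If it stays ambiguous, co-stain for Eve or Runt and measure myosin along stripe boundaries, whatever their angle. Normal enrichment there would indicate intact polarity in a distorted tissue, consistent with your Rok result. Use embryos as your replicates.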